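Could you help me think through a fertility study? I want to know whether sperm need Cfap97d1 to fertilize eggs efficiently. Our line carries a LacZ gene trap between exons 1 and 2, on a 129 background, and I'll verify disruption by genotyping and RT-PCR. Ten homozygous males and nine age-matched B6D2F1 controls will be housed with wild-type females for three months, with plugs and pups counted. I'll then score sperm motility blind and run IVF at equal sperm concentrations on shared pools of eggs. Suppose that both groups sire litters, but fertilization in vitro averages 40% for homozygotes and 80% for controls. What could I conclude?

Your controls are B6D2F1, while your mutants are on a 129 background. B6D2F1 males are vigorous hybrids whose sperm perform very well in IVF, whereas 129 substrains often do considerably worse. Strain alone could plausibly produce 80% versus 40%, and it pushes in exactly the direction you would attribute to the mutation. Shared eggs, equal sperm concentrations and blind scoring don't remove that difference, which also affects your motility and litter comparisons.

The cassette might also disturb a neighbouring gene, but that requires an affected neighbour that matters to sperm. It is a secondary possibility, while the strain mismatch is certainly present. Genotyping and RT-PCR confirm disruption without resolving either.

You could conclude that homozygous males can sire litters, so Cfap97d1 is not essential for fertility, provided the trap really eliminates the normal transcript. You could also say that sperm from this line fertilize less well in vitro than B6D2F1 sperm. You could not yet say that sperm need Cfap97d1 to fertilize efficiently.

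Intercross heterozygotes and compare homozygous males with their wild-type littermates, treating each male as the replicate. If those littermates also give about 40%, background explains the gap. If they fertilize substantially better, the defect tracks with the trapped locus, and a transgenic rescue or an independent cassette-free deletion would then tie it to Cfap97d1 itself.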